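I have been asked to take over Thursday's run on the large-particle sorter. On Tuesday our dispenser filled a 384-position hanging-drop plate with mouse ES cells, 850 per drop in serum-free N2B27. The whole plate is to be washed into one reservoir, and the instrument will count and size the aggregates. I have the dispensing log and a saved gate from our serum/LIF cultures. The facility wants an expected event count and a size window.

My first thought is 384 events and the saved gate, but both presume that each position makes one aggregate. I could expect that with serum and LIF, or with N2B27 in round-bottomed wells. Despite the plate format, these cells are hanging in N2B27 drops, so I should anticipate several unequal aggregates at each position. The old gate could reject many as debris.

The evidence is too slight to supply a multiplier. I will photograph ten undisturbed positions on Thursday morning and call their mean count k. My forecast will be 384 × k × the fraction recovered.

Each aggregate will have started from at most 850/k cells on average. Equal spheres would have k^(-1/3) times the diameter of a lone aggregate, but mine will vary, so I will draw the window from the photographs and include the smallest real aggregates.

I will report counts per drop and the entire size distribution. If the sorter falls well below my forecast, I will look for losses, fusion or tight gating, even if it reads a reassuring 384.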